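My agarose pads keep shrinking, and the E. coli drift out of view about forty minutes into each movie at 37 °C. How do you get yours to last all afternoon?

Seal the pad inside an airtight chamber. Shrinkage after forty minutes at 37 °C is almost always evaporation, and a sealed pad should last four to six hours.

Stick a 125 µL Gene Frame to a slide, or stack two for more depth. Fill it with 1.5 to 2% agarose in your medium and flatten it with a second slide. Once it sets, cut away all but a strip or two about 5 mm wide, leaving air spaces to supply oxygen. Add 1 µL of cells at an OD600 of about 0.02 to 0.05, wait until the spot just disappears, and press the coverslip onto the adhesive all the way round. A silicone spacer sealed with VALAP (equal weights of Vaseline, lanolin and paraffin) also works.

If the cells still move, check these in order:

- A leaking seal causes continuing drift and a retreating pad edge. Keep the adhesive dry during assembly and run VALAP around the outside.
- Thermal settling causes drift that is worst early and then slows. Preheat the enclosure and objective for two hours, and give the mounted slide 20 to 30 minutes on the stage.
- A wet surface lets individual cells wobble or swim. Dry the spot a few minutes longer before closing.

The quickest way to separate pad movement from stage drift is to dry a few beads onto the coverslip beforehand. If cells move while the beads stay put, it's the pad. If both move together, look at the temperature and slide clamps.

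For longer movies, put the cells under a 3 to 5 mm agarose slab in a glass-bottomed dish, tuck wet tissue around the rim, and seal the lid with Parafilm. Use autofocus if available, and remove small residual shifts with Fiji's Correct 3D Drift. In rich medium, colonies often become multilayered within three or four hours, so M9 with glucose is a better choice for a whole afternoon.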